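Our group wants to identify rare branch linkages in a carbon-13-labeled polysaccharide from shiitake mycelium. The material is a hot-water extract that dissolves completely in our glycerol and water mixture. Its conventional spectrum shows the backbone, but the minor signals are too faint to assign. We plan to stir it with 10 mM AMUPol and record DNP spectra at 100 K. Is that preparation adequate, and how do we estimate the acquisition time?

The decisive detail is that the polysaccharide dissolves completely. DNP begins at radical electrons, and proton spin diffusion carries the polarization only a limited distance before relaxation erases it. In whole mycelium, compact walls seem to hold the radical out of reach, which is why mixing can fail and 10–15 minutes of grinding in the solution is needed.

Your chains share a solution with the radical. At 10 mM, each radical molecule has about 170 cubic nanometers to itself, giving a spacing of roughly 5.5 nm. Spin diffusion easily covers that distance, and a glassy solvent preserves the mixture on freezing. Grinding would add nothing.

Go ahead and stir the extract into fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume), fill the rotor and cool it. Measure ε = I(on)/I(off) on the anomeric peaks using otherwise identical cross-polarization spectra.

After N scans, signal is proportional to εN and noise to √N, so their ratio follows ε√N. The time required is therefore the microwave-off time, at the same temperature and recycle delay, divided by ε².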